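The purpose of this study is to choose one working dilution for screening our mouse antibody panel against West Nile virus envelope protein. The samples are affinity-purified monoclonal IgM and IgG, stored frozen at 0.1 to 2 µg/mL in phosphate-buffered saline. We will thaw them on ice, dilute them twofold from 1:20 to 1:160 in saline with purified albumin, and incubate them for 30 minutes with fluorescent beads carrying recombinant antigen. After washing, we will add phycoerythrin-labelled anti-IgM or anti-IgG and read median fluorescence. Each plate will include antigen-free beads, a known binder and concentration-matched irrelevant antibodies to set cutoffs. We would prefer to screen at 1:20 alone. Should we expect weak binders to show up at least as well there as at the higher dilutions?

At 1:20, the stocks give 5 to 100 ng/mL of antibody, which is about 0.03 to 0.7 nM for IgG and 0.005 to 0.1 nM for pentameric IgM. A weak binder with a dissociation constant of tens of nanomolar or more will be far from saturating the antigen. Its signal should therefore be roughly proportional to concentration, with up to eight times as much bound at 1:20 as at 1:160. A 30-minute incubation may not reach equilibrium, but binding is also faster at the higher concentration, so the order is preserved.

Bead assays can read falsely low in concentrated serum, because complement deposits on bound antibody and obstructs the detection reagent, although laboratories have reported mixed results on this effect. That requires active complement components, which affinity-purified antibodies in saline and purified albumin do not supply in meaningful amounts. Competition between IgM and IgG for the antigen likewise needs a mixture, whereas each sample here contains one monoclonal antibody.

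A classical hook effect arises when excess free antibody soaks up the labelled reagent. Here the beads are washed before that reagent is added, and the starting concentrations are low anyway. Crowding on the bead is also an implausible cause of signal loss for weak binders occupying only a small share of the sites.

Nonspecific binding could be higher at 1:20, particularly for IgM, and so narrow the margin over background. At no more than 100 ng/mL in an albumin diluent it should be small, and the antigen-free beads and concentration-matched irrelevant antibodies will account for it in the cutoffs. Some very weak or dilute antibodies may remain undetectable, but further dilution would not rescue them.

Yes, weak binders can be expected with high confidence to show up at least as well at 1:20 as at the higher dilutions, and usually better. Nothing in these samples provides a credible mechanism for suppressing signal at the concentrated end, so screening at 1:20 alone can go ahead as planned.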